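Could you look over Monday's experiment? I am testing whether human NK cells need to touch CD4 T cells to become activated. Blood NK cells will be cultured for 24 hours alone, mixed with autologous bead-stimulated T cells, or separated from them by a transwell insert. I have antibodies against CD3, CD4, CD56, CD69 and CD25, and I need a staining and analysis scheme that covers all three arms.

The key decision is to mark the NK cells before plating. In the mixed arm they can take up CD3, sometimes a third or more of them, and may look CD4-dim. A CD3−CD4− gate would probably remove the very cells that made contact, making contact seem less important than it is.

1. Verify NK purity, since stray T cells will be labelled too.
2. Stain with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash well. Leave FITC free of antibodies.
3. Supply all three arms from that batch. Add unlabelled T-only and unlabelled NK controls.
4. Collect with EDTA and pipetting, then apply your panel and a viability stain.
5. Read CD69 and CD25 on live CFSE-positive singlets. Confirm CD56, and keep CD3-positive and CD4-dim events.
6. Treat events with full T cell brightness and wide pulses as likely conjugates.

The evidence rests on few donors, and the effect on activation readouts is an inference. For each donor and arm, record what fraction a conventional gate would drop and how that shifts your result.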